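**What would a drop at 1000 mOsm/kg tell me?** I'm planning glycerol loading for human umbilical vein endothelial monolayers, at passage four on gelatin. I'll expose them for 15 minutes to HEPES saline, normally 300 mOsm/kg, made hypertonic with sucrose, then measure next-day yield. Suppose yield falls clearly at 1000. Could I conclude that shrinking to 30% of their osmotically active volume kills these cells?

**Best answer:** Your conclusion is about volume, but your experiment changes volume and solution composition together. Whenever two things move in lockstep, a response can't be assigned to just one of them, however smooth the curve looks.

You could say that this sucrose treatment lowers yield. Blaming the 30% figure might understate the cells' tolerance, and commit you to more loading steps, and longer in glycerol, than necessary.

Apparent shrinkage tolerance can depend on the solute, with sucrose harder on attached endothelium than NaCl at the same nominal strength. Viscous washes might strip cells, or entering salt might reduce shrinkage, but neither is established. Nor do all labs see the gap, so look for it yourself.

Put matched sucrose and NaCl series on the same plates, from 500 to 4000 mOsm/kg, with osmolalities checked. If both fall at 1000, your interpretation gains support. If only sucrose does, inspect for lost cells and report the result as solute-dependent. Either way, design to a value below the earlier fall, and confirm it with the complete glycerol protocol.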